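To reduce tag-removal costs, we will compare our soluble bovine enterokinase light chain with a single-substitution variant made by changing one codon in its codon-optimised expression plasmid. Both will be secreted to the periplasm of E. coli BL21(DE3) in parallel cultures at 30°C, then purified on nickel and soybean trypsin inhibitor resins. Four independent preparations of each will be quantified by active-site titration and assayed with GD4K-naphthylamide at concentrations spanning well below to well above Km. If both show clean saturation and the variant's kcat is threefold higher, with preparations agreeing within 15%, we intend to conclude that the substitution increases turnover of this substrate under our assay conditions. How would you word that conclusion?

Since kcat is a maximal rate divided by an enzyme concentration, the wording depends on whether anything besides the substitution could shift either number. The changed codon could alter translation, and the new residue could affect export, disulfide formation or production of the correct N-terminus. Those would change the yield of active enzyme, but titration counts working sites, so inactive protein drops out of the calculation.

The periplasm also supplies ecotin, a serine protease inhibitor, and the affinity resin could shed a little soybean inhibitor. However, enzyme already occupied by ecotin should be poorly retained on that resin, and tightly inhibited enzyme is largely missing from both the titration and the rate. A rapidly reversible competitor would raise apparent Km without changing the plateau. Nickel and imidazole should mostly wash away on the second column.

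A host peptidase could contribute signal, but it would have to survive two different affinity steps, cleave an enterokinase substrate at a substantial rate, and accompany the variant preferentially in four independent preparations. That is an implausible source of a reproducible threefold difference. The purification tag is common to both proteins, so it is simply part of the background in which you are testing the change.

The naphthylamide is a leaving group as well as a reporter, so its cleavage need not have the same limiting step as cleavage of a fusion protein. Your claim is already confined to this substrate. Optical attenuation at high substrate would affect both enzymes alike at matched concentrations, and clean saturation of both separates faster turnover from a lower Km.

If the results come out as described, I would confidently write: "The substitution increases the kcat of bovine enterokinase light chain for GD4K-naphthylamide approximately threefold under our assay conditions, based on four independent, active-site-titrated preparations of each enzyme, with replicate values agreeing within 15%."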